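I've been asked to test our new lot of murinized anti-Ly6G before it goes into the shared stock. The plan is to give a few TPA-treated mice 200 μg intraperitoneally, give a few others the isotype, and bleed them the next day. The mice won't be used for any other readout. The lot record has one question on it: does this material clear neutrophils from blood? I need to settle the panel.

Above all, I have to find neutrophils without staining for Ly6G. The injected antibody occupies that target, so surviving cells could go unstained and make a poor lot look excellent. I'll take live CD45-positive, CD11b-positive cells, exclude CD115-positive monocytes and Siglec-F-positive eosinophils, and gate on intermediate Ly6C with high side scatter. Beads in a known blood volume will give me cells per microliter.

Do I need more than that? I know this antibody pushes up blood monocyte counts in mice with TPA-inflamed skin. If we were attributing a skin phenotype to neutrophils, I would count both populations and follow any monocyte gain with a rat 1A8 repeat.

But these animals have no phenotype to explain. The record asks only about neutrophil clearance, and extra monocytes cannot alter an absolute neutrophil count once I have gated them out. A second antibody would tell me nothing about this vial.

I'll run the two groups, bleed at 24 hours, and pass the lot if neutrophils are essentially absent compared with the isotype mice.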